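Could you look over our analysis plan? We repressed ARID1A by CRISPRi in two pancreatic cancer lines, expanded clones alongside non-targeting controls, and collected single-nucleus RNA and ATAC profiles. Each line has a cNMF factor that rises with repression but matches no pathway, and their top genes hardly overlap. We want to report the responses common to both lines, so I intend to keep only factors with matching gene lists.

Keep those two until you have tested them. If individual cells derepress different genes, NMF can collect them into a factor that measures variability, and gene matching could discard a response common to both lines.

Within each line, take the factor's top 20 genes and the top 5% of cells with nonzero usage, and calculate median cell-cell Pearson correlation. For clones with at least 20 cells, calculate median distance to the clone centroid in 30 principal components, then its Spearman correlation with median usage.

The crucial comparison is with shuffled data. Permute each gene independently across cells, refit at the same rank 30 times, and recompute both statistics for every null factor, keeping the observed dispersions. You are looking for lower similarity and a higher dispersion correlation than the null gives.

Confirm the associations after depth matching and among repressed clones alone, then see whether usage rises with ATAC peak entropy. If both lines pass, report a recurring variability axis whose cells share no single state. Either could fail, since this pattern is not universal.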